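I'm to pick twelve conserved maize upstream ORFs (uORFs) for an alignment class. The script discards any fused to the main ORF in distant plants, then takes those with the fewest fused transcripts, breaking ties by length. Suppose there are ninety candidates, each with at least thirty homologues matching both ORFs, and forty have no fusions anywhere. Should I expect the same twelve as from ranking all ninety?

Short queries attract chance matches, but these homologues must match the main ORF too, so I'll let that go.

The outright discard gives me more pause, since rigid criteria shed real cases with unusual features. Requiring a band shift, for instance, misses prion protein that survives digestion on steel without changing size. Here, a true regulator fused in a quarter of its homologues could well be thrown away.

Could that alter my selection? A discarded candidate would have to rank in the top twelve. Every reject has at least one fusion, and forty candidates with none stand ahead of it. Restoring them all would change nothing, and I'm making no claim about how many regulators exist.

I expect exactly the same twelve, and I'll run the script as written.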